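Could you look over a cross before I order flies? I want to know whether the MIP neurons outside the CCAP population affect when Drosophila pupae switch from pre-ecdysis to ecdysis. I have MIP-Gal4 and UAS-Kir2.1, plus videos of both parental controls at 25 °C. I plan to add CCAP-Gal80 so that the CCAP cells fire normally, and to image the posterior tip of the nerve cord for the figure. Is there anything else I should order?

Order Pburs-Gal80 or Burs-Gal80, and UAS-mCD8-GFP. The neurons that start ecdysis lie in abdominal neuromeres 1–4, where CCAP-Gal80 leaves MIP-Gal4 partly active. Protection requires enough Gal80 in each cell, which a matching gene name cannot guarantee. These neurons also make bursicon, and either bursicon line suppresses MIP-Gal4 there.

Build MIP-Gal4, UAS-Kir2.1 with Pburs-Gal80 first, since it has the narrower pattern. Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, because they are mapped as lacking bursicon. Adding CCAP-Gal80 might cover them, but that combination is untested.

The preference rests on qualitative larval staining, so check it at pupal ecdysis. Combine each Gal80 with MIP-Gal4 and the reporter, then stain for GFP and CCAP. Image the whole cord, because the tip alone misses the cells that matter most. Protected cells should be CCAP-positive and GFP-negative, while your targets keep GFP.

Finally, time pre-ecdysis onset to ecdysis onset with each Gal80, without Gal80, and in parental controls. Read the times alongside the staining, since partly protected animals can still switch.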